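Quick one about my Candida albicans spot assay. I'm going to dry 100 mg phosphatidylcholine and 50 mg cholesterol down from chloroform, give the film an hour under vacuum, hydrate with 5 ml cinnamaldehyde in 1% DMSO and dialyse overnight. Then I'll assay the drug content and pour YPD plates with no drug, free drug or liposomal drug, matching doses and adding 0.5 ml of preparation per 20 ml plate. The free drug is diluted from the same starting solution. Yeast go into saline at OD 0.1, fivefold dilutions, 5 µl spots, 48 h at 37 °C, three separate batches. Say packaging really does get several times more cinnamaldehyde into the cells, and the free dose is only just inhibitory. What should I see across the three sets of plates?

Your plates differ in solvent and lipid as well as delivery, so it's worth asking whether either could inhibit the yeast. Adding 0.5 ml of 1% DMSO to 20 ml gives at most about 0.025%, and the dialysed liposomes bring even less. That mismatch doesn't cancel, but Candida generally needs percent levels before growth suffers, so it is far too small to matter.

The liposomal plates alone receive up to about 0.5 mg/ml phosphatidylcholine and 0.25 mg/ml cholesterol. Neither is meaningfully antifungal, and they add little nutrition to rich YPD. Residual chloroform should be negligible after vacuum, dialysis and dilution. An empty-liposome plate would document this, and I'd expect it to look like the drug-free one.

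Cinnamaldehyde will also be lost during dialysis, which the free drug doesn't undergo. That could leave the liposomal plates badly underdosed if you relied on the starting concentration, but you assay afterwards and match doses, so it is accounted for.

You should see the strongest growth without drug, with confluent first spots thinning to separate colonies. The first spot holds roughly 5,000–15,000 cells, so expect growth through about five or six spots. Free cinnamaldehyde should give slightly thinner spots or smaller colonies, perhaps losing the last dilution. With several times more drug entering cells that are already at the edge of inhibition, the liposomal plates should show clearly the least growth, probably only in the densest spots or not at all.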